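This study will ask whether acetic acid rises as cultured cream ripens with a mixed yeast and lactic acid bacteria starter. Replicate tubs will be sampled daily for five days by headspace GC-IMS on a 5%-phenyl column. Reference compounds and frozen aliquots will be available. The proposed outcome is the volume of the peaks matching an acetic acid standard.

Peak identity will be checked before any trend is fitted. On one setup, ethyl acetate plus diacetyl can pass for three acetic acid peaks, and acid at several hundred mg/L can go unregistered in kefir. Results are mixed across laboratories, and whether cream's acid is missed is not established.

We will assay the aliquots independently and run each of the three standards alone. Creams showing candidate peaks will be compared with similar creams containing no less acid. If the latter lack them, only peaks matching our ethyl acetate or diacetyl will be provisionally reassigned.

One cream will be measured at its native and doubled acid levels, with pH matched. Unresponsive peaks will be excluded from the acid outcome.

If diacetyl overlaps the acid, we will raise the drift tube to about 120 °C, where the hardware permits, and reassess all three standards. A polar column will be tried if either overlap persists.

Peak volume will serve as the outcome only if it is both resolved and responsive. Otherwise, we will fit the trend to assayed concentrations.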